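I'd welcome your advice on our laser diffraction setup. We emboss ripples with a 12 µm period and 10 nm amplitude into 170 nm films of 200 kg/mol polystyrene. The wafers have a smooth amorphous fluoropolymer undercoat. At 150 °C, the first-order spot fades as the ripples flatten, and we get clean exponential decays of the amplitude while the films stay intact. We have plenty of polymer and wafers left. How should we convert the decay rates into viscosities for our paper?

Include substrate slip, or your viscosity will be about seven times too low. Shallow ripples relax by slow capillary levelling, where polystyrene above roughly 100 kg/mol keeps a slip length b near 300–350 nm on this coating. That plateau scales with monomer size times monomers between entanglements. A value of tens of nanometres would describe only short chains.

The amplitude decay rate is Γ = (v/3)q⁴h³(1 + 3b/h), where q is 2π divided by the period, h is the mean thickness and v is surface tension divided by viscosity. A clean exponential cannot separate b from v, so proceed as follows.

1. Emboss an identical film on bare silicon and anneal it alongside a coated sample.
2. Use its rate Γ_Si with b = 0 to obtain v, and hence viscosity.
3. Calculate b = (h/3)(Γ/Γ_Si − 1).
4. Confirm that another thickness and period give the same b.

That last check matters because the formula formally assumes b is much smaller than h. If the values disagree systematically, consider an intermediate- or strong-slip model.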